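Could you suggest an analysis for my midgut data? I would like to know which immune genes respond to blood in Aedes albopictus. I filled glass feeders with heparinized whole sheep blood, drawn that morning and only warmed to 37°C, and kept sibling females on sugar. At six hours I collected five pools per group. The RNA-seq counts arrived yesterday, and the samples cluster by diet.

Most people would start with a blood versus sugar differential expression test, and that is right here. It can mislead when the meal contains serum heated to 56°C, which disables components that mosquitoes respond to and calls for a matched unheated group. Your blood was fresh and never went above 37°C, so you need no extra group.

Fit the raw counts in DESeq2 with pools as replicates, control the false discovery rate, and report fold changes with confidence intervals. Describe them as six-hour responses to fresh heparinized sheep blood.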